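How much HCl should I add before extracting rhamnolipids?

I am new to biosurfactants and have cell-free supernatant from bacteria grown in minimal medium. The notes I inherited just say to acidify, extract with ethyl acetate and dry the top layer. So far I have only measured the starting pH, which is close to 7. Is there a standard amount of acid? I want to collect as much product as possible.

Use a meter and stop at pH 3.0, correcting with NaOH if you pass it. Going much lower or staying much higher builds up a middle layer that appears to trap rhamnolipid, sometimes most of it. The water can still test nearly empty, so judge success from the ethyl acetate: divide its rhamnolipid mass (HPLC concentration times measured volume) by the mass you started with. Support for exactly 3 is thin, so try pH 2, 3, 4 and 5 in triplicate and keep whichever recovers most with the least middle layer.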